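When unlike candidates are tested at one setting, the result partly measures how well that setting suits each.

Yeast made dependent on a plant enzyme are used to detect herbicide resistance. Acid conditions make some herbicides more effective and others less so, probably in part by altering uptake. A single medium and dose can therefore let a sensitive enzyme pass as resistant.

Lipid A is cut from bacterial lipopolysaccharide with mild acid before analysis. A treatment sufficient for several strains may barely cleave another, possibly because of different core sugars. That strain yields little until the treatment is made stronger and longer.

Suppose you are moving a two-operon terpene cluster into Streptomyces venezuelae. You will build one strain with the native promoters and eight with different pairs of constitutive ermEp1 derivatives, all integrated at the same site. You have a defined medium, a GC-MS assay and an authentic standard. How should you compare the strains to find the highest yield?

Differently regulated strains may peak at different times, so one harvest would reward whichever peaks nearest to it.

| Part | Yeast assay | Lipid A | Terpene |
|---|---|---|---|
| Candidates | Herbicides | Bacterial strains | Promoter pairs |
| Shared setting | pH and dose | Acid treatment | Harvest time |
| Possible error | Inhibition is missed | Lipid is missed | A good producer is rejected |

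The cases share a pattern rather than a mechanism, and cannot tell you which way timing will shift. For pamamycins in S. albus, ermEp1 derivatives can start production at about 24 h instead of 12 h and maintain it days longer, probably reflecting later transcription. In your host, allow for a delay and measure three things separately.

- For timing, assay product, dry biomass and promoter reporters in triplicate every 12 h for at least 96 h, adding points between 12 and 30 h.
- For strength, subtract promoterless activity from reporter activity and divide by dry biomass.
- For balance, include unequal pairs and single replacements, then rank all strains by their own peak yields.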